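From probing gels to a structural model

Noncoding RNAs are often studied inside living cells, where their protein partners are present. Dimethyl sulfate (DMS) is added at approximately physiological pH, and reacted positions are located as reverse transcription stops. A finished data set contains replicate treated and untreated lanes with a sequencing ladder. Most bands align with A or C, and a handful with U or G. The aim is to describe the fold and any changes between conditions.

Each band reflects both the exposure of a base and its chemistry. At neutral pH, DMS favors A and C, but pseudouridine, a cellular modification sequenced as U, also appears susceptible. Routine masking discards this information, and a purely structural reading may mistake modification for unusual folding. The association has little systematic support and has not held in every laboratory, so confirm it for the RNA at hand.

1. List the U and G stops that exceed untreated levels across replicates, and distinguish them in the published profile.
2. Derive restraints from A and C. Code G and U as missing for that calculation alone.
3. Regard reactive uridines as candidate pseudouridines and consult known modification sites.
4. Expose about 30 micrograms of DMS-free total RNA to the carbodiimide CMCT at 0.17 M in denaturing urea-bicine-EDTA buffer, near pH 9, at 37 °C for 10 minutes.
5. Precipitate the RNA and hold it at 37 °C for four hours in 50 mM sodium carbonate containing 2 mM EDTA, pH 10.4. G and U lose their adducts, while pseudouridine retains one at N3.
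6. Map stops against a no-CMCT control. Suspect incomplete reversal if G and U stops are widespread, and make no assignment at strong natural stops.

| Positive assay | Interpretation |
|---|---|
| Both | The site is probably an accessible pseudouridine. |
| CMCT only | It is probably a pseudouridine protected in cells. |
| DMS only | It may be uridine in unusual surroundings. |

Untested candidates should be described as possible pseudouridines, with local environment acknowledged as another explanation. An absent band demonstrates neither pairing nor an unmodified base.

An additional control compares an unmodified transcript with identically refolded cellular RNA. Bands found only in the latter support modification. Refolding cellular RNA by itself is inconclusive, since its pseudouridines remain.

Retain G and U when comparing conditions. By convention, a change must average 1.5-fold over at least three experiments, although this does not demonstrate direct binding.

The pseudouridine reading does not extend to unmodified transcripts or to alkaline probing, where ordinary G and U react, and it has not been established for mutational readouts.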